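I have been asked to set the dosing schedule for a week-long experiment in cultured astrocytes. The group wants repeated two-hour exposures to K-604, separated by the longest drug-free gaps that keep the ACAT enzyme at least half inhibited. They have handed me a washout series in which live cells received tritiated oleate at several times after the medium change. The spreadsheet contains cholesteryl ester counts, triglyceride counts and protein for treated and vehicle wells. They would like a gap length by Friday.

The gap depends on when the enzyme regains half its activity, and this spreadsheet cannot tell me that. Cholesterol builds up near ACAT during inhibition, so each freed enzyme molecule works faster afterward. The pulse curve will cross 50% too early and may pass vehicle altogether. Dividing by protein, triglyceride counts or total cholesterol cannot correct a local surplus. I need a new series with cholesterol held in excess.

1. I will seed triplicate wells in six-well plates, treat for two hours, wash both arms identically, and harvest before washout and at 15, 30, 60, 90 and 120 minutes.
2. I will lyse each well in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors, saving some for protein measurement.
3. I will vortex 10 µL lysate with 100 µL micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate) and ice it for five minutes. This is the step that equalizes substrate.
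4. I will add about 10 nmol albumin-complexed radiolabeled oleoyl-CoA and shake at 37°C for exactly ten minutes.
5. I will extract with 2:1 chloroform:methanol plus 50 µg cholesteryl oleate carrier, run TLC in petroleum ether:diethyl ether:acetic acid (90:10:1), and count the cholesteryl ester band.
6. I will calculate (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), then convert to percent of time-matched vehicle.

K-604 inhibition survives this preparation, but I still want dose-dependent inhibition in unwashed cells, along with linearity in time and protein. Any overshoot would send me to check cholesterol saturation and enzyme abundance.

I will set the gap just short of the 50% crossing. Recovery may take only about an hour, though I cannot assume that for astrocytes, and I will recheck it after repeated doses.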